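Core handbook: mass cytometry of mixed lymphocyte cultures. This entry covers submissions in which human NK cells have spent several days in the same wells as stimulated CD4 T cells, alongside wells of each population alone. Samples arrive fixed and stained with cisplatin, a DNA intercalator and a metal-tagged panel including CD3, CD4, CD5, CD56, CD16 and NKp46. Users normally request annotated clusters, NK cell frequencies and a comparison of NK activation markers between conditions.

Annotate NK cells by the markers they express, and leave T cell markers until the end. During contact, NK cells can acquire CD3 and may show low CD4. A standard CD3-negative pre-gate, or automatic labelling of every CD3-positive cluster as T cells, can misplace a substantial part of the NK population.

1. Ask users to disperse cultures with EDTA and pipetting before fixation, because fixed conjugates are difficult to separate. Note whether this was done.
2. Remove calibration beads and dead cells, then gate singlets tightly by DNA signal and event length. An NK–T pair carries both sets of markers.
3. Select CD56+ events that also express NKp46 or CD16. CD56 alone admits some activated T cells, and insisting on CD16 loses some NK cells. If the user applied a pre-culture NK label that the instrument can read, start from that.
4. Do not clean this population with a CD4-negative or CD5-negative gate. Even the main NK cluster can be CD4-dim, and CD5 may transfer too.
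5. Display CD3 against CD4 beside the T cells from the same sample. Retain negative and dim events, and exclude those at T cell intensity. Events bright for both lineages are probably conjugates. NK-only samples cannot set this boundary, since their cells had no T cells to borrow from.
6. Calculate frequencies and activation marker levels from this inclusive population in every condition. Dropping the dim cells probably removes many of those that received help.
7. Give 1 − (strict count/inclusive count) for each donor, so users can see how much conventional gating would omit.

This practice rests on limited evidence from autologous, bead-activated cultures. CD4 transfer is inferred, and the marker-only gate needs local validation. Where populations overlap, request a parallel culture with CFSE-labelled NK cells for fluorescence sorting, and inspect the CD3-dim fraction by microscopy. Samples whose NK cells show no shift can be gated conventionally.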